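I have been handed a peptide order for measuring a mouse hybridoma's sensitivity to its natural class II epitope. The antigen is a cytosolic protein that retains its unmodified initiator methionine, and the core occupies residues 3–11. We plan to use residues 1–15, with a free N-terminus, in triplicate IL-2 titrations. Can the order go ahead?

Only two residues precede the core, which looks like a tightly cropped binding site. Fragments can underperform when cropping removes neighbours that normally help them bind. With class II epitopes, native P-3 and P-4, just beyond those two residues, can contribute severalfold to potency, probably by stabilising MHC binding. Glycines only partly substitute, so I would normally keep the flank through P-4 even across a competing register.

But that loss requires native residues to have been removed. Here P-2 is the protein's first residue, and nothing lies upstream. The peptide already carries the entire natural N-terminal flank. I will order 1–15 as written, run the planned titrations, and fit EC50 and maximum.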